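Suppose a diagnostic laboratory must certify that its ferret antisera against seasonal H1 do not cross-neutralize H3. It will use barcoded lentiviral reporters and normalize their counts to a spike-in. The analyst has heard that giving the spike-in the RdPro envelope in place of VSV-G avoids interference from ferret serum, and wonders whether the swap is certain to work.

**Can RdPro serve as the standard?**

Yes. It is a workable spike-in, added to give roughly 1% of the viral DNA recovered from wells without serum. It is also the first choice here, since ferret sera reportedly spare it while inhibiting VSV-G lentivirus.

**Does the swap guarantee a sound specificity claim?**

No. Its advantage remains unconfirmed, and these antisera might affect either envelope. If a serum halved infection by both the H3 reporter and the standard, their ratio would not move. A cross-reactive or generally inhibitory serum would then be certified as specific.

**What must the analyst do before signing?**

She should titrate two or three antisera, treated as for certification, against RdPro alone. The plate needs duplicates, serum-free wells and a series beginning at the assay's highest serum concentration. If infection drops, she tries VSV-G, and if that also drops, she checks cell viability and rejects both standards. If RdPro infection stays near baseline throughout, she runs the specificity panel with RdPro.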